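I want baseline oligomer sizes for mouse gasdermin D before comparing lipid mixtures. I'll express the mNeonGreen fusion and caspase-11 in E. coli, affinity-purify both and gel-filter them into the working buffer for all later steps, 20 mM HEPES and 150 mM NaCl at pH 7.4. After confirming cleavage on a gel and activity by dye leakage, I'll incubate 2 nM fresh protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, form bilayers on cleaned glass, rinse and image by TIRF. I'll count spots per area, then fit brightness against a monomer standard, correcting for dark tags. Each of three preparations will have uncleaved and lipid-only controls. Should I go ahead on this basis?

For spot brightness to give me oligomer size, each spot has to be one assembly in a flat, continuous membrane. My gel establishes cleavage and the leakage assay establishes activity, but nothing establishes that the liposomes become a bilayer. Phosphatidylcholine vesicles often rupture on clean glass in this much salt, so they may. However, mine carry negatively charged PI(4,5)P2 and inserted protein, and my buffer has no divalent cation to help them fuse on negatively charged glass.

The risk is that some stay intact or rinse away. An intact vesicle carrying two oligomers would look like one large one, and spots per area would partly measure vesicle adhesion. Both controls could look clean regardless, since unlabelled lipid is dark in either state. Fusion also depends on composition, so this could later pass for a lipid effect.

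The lack of reducing agent worries me less. Caspase-11 and gasdermin D both have oxidation-sensitive cysteines, but serious loss of function would show in my cleavage and leakage checks. Dark tags are already corrected for, and the uncleaned background of sticking or aggregated full-length protein will show in the uncleaved control. If 2 nM gives too few spots or overlapping ones, that will be obvious in the first images.

I'll go ahead, first running one pilot with about 0.05 mol% far-red lipid in the protein-treated liposomes and looking for even fluorescence and near-complete recovery after photobleaching. If it passes, the buffer stays as it is. If the lipid is punctate or immobile, I'll add 2 mM calcium chloride during deposition only, wash it out with EDTA because calcium can cluster PI(4,5)P2, and collect the baseline once the membrane passes the same test.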